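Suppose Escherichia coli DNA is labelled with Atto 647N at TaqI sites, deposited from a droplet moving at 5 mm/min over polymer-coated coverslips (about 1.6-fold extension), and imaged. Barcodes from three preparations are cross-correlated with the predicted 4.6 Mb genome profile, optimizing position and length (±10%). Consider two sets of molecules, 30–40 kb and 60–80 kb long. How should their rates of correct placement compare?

Start with how much pattern each molecule carries. At 1.6-fold extension, a kilobase spans about 0.54 µm, so 300 nm resolution covers roughly 550 bp. TaqI sites occur every few hundred bases, giving you a continuous intensity profile with roughly 60 independent features at 35 kb and 120 at 70 kb. Chance correlations then scatter by about 0.13 and 0.09. Across the genome, orientations and trial lengths, the best false match should reach roughly 0.55 and 0.4, respectively, while the true correlation changes little with length.

Variable stretching could work against the longer molecules because spacing errors accumulate. However, steady meniscus deposition should keep most molecules within a few percent of the mean extension, and your ±10% search absorbs that. Only uneven stretch within a molecule remains. A 2% deviation over 10 kb shifts features by 200 bp, below the resolution. Cancelling the length advantage would need residual shifts approaching 500 bp across much of most long molecules, which is unlikely with uniform combing.

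You should therefore expect the 60–80 kb molecules to be placed correctly more often. The exact gap depends on labelling efficiency and noise, and will be largest when the shorter molecules' true scores lie near their best chance matches.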